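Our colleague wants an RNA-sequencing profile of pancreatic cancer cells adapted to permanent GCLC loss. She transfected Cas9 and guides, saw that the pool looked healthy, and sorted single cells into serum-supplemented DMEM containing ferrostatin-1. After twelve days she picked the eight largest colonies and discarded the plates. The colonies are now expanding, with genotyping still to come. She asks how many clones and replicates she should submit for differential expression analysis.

Replication can wait until she knows that she has knockouts, because this procedure favours cells that retain GCLC. Null cells die largely by apoptosis, so ferrostatin-1 is unlikely to suffice, although direct evidence on that drug is lacking. The healthy pool proves little, since wild-type cells support their mutant neighbours.

She should sequence and immunoblot the eight clones, and prepare to sort again into **3 mM reduced glutathione plus 100 µM β-mercaptoethanol**. That means 0.92 mg of glutathione per mL of medium, freshly dissolved in water, and a 1:550 dilution of 55 mM β-mercaptoethanol. Glutathione alone supports brief growth but hardly any colonies, and its ethyl ester cannot be trusted to restore intracellular levels.

She should keep the small, late colonies and maintain both supplements until RNA harvest, treating parental controls identically.

Results vary among laboratories, so she should also follow viability and BODIPY C11 oxidation for 96 hours after withdrawal, testing 20 µM Q-VD-OPh against 10 µM vitamin E. Rising peroxides with vitamin E rescue would justify adding ferroptosis protection.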